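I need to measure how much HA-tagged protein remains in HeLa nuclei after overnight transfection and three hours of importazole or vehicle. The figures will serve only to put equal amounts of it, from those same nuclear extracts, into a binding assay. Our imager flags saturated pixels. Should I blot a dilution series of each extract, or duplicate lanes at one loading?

Overexposure would be most people's worry, but the imager will show me which exposures to reject.

I notice that the drugged cells also manufacture what I measure, so lost supply could be confused with lost transport. Importazole can lower total transiently expressed protein this quickly, although reports are mixed. A claim about import would need a non-nuclear HA control and a check of whole lysates.

But that confusion only matters if I explain the loss, and these figures merely set pipetting volumes. An extract with half as much protein needs twice the volume, whatever the reason.

I will use the dilution series, which shows where signal is proportional to loading, and calculate the volumes directly from the nuclear bands, with no additional construct.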